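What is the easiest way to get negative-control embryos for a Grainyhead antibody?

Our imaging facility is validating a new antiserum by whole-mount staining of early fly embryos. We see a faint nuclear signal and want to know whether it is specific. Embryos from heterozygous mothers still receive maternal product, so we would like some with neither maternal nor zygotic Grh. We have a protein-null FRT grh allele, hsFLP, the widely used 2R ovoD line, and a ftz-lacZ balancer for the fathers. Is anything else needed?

A germline with one copy of ubi-GFP deposits fluorescence in every egg, whichever chromosome that egg inherits. Dark eggs from an FRT grh/FRT ubi-GFP female therefore identify homozygous mutant clones. You need that GFP chromosome, with a matching FRT, because your ovoD line is lethal over grh, most likely owing to an insertion in the locus.

Generate grh/ubi-GFP larvae carrying hsFLP and warm them to 37°C for an hour or two on two successive days. Mate the resulting virgins to your heterozygous males, which must lack GFP. Separate the occasional dark embryos manually before fixation, and keep bright ones for comparison. Females that were never warmed should produce essentially no dark eggs.

Take particular care over which embryos you call protein-free. Half the dark ones inherit a working paternal grh gene, and their ftz-lacZ may be undetectable without maternal Grh. Real zygotic protein in a stripeless embryo could make you reject a good antiserum. Trust the marker only if roughly half stain. Otherwise, validate a replacement or treat zygotic status as unknown.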